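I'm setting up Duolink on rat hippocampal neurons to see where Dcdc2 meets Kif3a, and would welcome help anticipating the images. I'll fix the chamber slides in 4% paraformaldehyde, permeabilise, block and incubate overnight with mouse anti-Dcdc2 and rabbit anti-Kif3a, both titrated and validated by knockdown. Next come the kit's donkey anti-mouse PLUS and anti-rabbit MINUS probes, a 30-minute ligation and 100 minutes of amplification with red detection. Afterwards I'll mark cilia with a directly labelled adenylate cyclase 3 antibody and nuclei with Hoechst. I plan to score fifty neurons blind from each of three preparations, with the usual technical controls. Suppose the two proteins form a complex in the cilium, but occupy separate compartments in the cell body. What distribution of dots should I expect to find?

You should expect red dots on the adenylate cyclase 3-positive cilium and very few over the cell body. A dot forms only when the two probes are close enough for ligation, corresponding to targets within roughly 40 nm. Proteins in separate somatic compartments will rarely meet that condition, however strongly each stains on its own.

The main thing that might blur this picture is scale. Each amplification product appears roughly 0.5–1 µm across, whereas a cilium is only about 0.2–0.3 µm wide and several micrometres long. Dots will therefore overhang the cilium, neighbouring ones may merge, and a cilium lying over the soma can make its signal look cytoplasmic in a projection. That limits fine positioning and exact counts, but your ciliary marker lets you assign dots by focusing through the cell, so the contrast between compartments survives. Adding the marker after amplification also keeps it from generating ligation signal.

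The expected pattern holds. Look for one to a few dots, sometimes a short chain, along the single cilium of a positive neuron. Some cilia will be blank because the assay detects only a fraction of complexes. The soma, nucleus and neurites should show only occasional dots, near the level of your technical controls. Across the three preparations, signal should be clearly enriched on cilia relative to their small area.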